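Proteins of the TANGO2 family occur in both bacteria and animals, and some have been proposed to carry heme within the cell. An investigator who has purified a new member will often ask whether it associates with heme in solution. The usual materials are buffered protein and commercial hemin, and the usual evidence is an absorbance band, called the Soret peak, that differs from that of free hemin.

The outcome can depend heavily on waiting time and reductant. Ferric hemin may yield no distinct peak until more than four hours after mixing, while dithiothreitol (DTT) can shorten the delay and increase the amplitude. A single measurement within the first hour thus risks a false negative.

Prepare two reactions containing 10 µM each of protein and hemin in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl. Avoid His-tags, which can coordinate heme. Supplement one reaction with 5 mM fresh DTT. Incubate both in darkness at 20 °C for six hours, scanning initially, at 30 minutes and on each hour. From every spectrum, subtract buffer-corrected protein and hemin controls of the same age and DTT content. A band rising near 412 nm suggests binding, and its plateau under the more favorable condition fixes the incubation for subsequent titration.

These timings derive chiefly from one bacterial protein and should be checked for each homolog. Where only a brief assay without reductant is available, state that no peak was seen and that slow or reductant-dependent binding was not tested.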